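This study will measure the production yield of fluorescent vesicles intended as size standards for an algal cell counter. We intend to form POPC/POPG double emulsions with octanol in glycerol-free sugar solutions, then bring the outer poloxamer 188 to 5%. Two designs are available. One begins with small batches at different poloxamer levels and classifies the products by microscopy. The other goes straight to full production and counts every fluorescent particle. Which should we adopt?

The 5% poloxamer step will take place without glycerol. Under those conditions, small DOPC/DOPG vesicles can nearly all rupture as octanol withdraws. This does not happen in every lab, for unknown reasons, so we will use the microscopy design to check the risk for our lipids. A total particle count could include both labeled oil drops and unfinished vesicles.

Pilots will receive 5% or 0.1% w/v poloxamer by the same route and carry distinct core and membrane dyes. The primary outcome will be the number of oil-free vesicles retaining core dye. Capped vesicles will be reported separately. We will record rupture when few vesicles remain amid free oil and background fluorescence.

Rupture in both pilots will prompt a review of osmolarity and handling. Rupture confined to 5% will lead us to try the salt-free 0.1% formulation without downstream dosing. For lingering caps we will try slower confined flow, near 1 mm/s, then 2,000 × g for one minute, remeasuring sizes because spinning can broaden them. If 5% already supplies enough finished standards, we will scale it up unchanged.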